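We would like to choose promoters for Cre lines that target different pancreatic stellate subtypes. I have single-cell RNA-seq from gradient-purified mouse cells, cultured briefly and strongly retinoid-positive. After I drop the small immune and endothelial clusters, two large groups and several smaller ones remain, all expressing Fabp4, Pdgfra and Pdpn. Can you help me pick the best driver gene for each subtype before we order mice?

One of your large groups may be mesothelium, in which case its best marker would give you a mouse that targets the covering of the pancreas. Mesothelial cells can account for about a third of such preparations despite good retinoid readings, and they express all three genes you mention. Settle identity before ranking drivers.

1. Plot Msln, Upk1b, Gpm6a, Dpt and Ly6a for every cluster.
2. Label clusters that express Msln and Upk1b but lack Dpt as mesothelial. Krt19 in them does not establish a ductal origin. Go by markers rather than cluster size, since the usual fraction is not well known.
3. Remove those clusters, then recompute variable genes, principal components and clustering on the fibroblasts. Otherwise the contrast between two cell types will dominate your subtypes.
4. Rank markers among the new clusters, and reject candidates that are also expressed in the removed cells.
5. Confirm the finalists in tissue sections, because culture changes expression.

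For follow-up isolations, count GPM6A-stained against SCA1-stained cells and, if needed, collect the SCA1-positive, retinoid-positive, F4/80-negative fraction. Selecting on LY6C or DPP4 would discard some of the subsets you hope to study.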